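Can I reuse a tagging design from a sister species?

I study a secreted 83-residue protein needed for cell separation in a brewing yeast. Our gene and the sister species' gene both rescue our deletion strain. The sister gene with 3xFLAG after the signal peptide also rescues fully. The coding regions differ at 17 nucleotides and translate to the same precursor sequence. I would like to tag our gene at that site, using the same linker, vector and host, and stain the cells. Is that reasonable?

**Best answer:** Yes, go ahead. Borrowing a design becomes risky when small orthologs differ in amino acid sequence, because differences in packing, charge or processing may let one tolerate a tag that inactivates the other. Your genes encode the same precursor, so your construct will make the very fusion protein that already rescues this host. There is no reason to build a panel of alternative tags. Sequence the plasmid, confirm expression and cell separation as you would for any transformant, and stain with an untagged strain as the background control.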